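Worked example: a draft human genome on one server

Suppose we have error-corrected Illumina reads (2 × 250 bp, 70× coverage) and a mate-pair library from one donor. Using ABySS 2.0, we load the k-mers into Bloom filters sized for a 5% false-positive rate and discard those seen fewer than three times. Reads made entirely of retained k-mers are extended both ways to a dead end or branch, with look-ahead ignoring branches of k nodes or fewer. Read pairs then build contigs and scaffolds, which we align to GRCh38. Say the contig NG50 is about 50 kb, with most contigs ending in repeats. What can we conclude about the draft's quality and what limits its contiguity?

A Bloom filter stores k-mers compactly at the cost of sometimes reporting one that is absent. It never loses one that was inserted. The assembler walks the graph by querying the four possible next k-mers, so false positives appear as spurious branches.

Could a 5% false-positive rate be breaking the contigs? With three incorrect options at each step, roughly one position in seven will sprout a false branch. However, that branch has only about a 4 × 0.05 = 0.2 chance of continuing at each further step. To survive look-ahead it must exceed k nodes, and even at a modest k of 50 the probability is roughly 10⁻³⁵, negligible across three billion positions. Meanwhile, 70× coverage puts nearly all genuine k-mers well above the threshold of three, while most remaining sequencing errors fall below it.

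We can therefore take the result at face value. Half the genome's length lies in contigs of about 50 kb or longer, which is good contiguity for a short-read human draft, and repeats are the main limit. Where near-identical copies are too long for the k-mers and read pairs to resolve, the graph really does branch and extension stops. Mate pairs can bridge many of these breaks to give longer scaffolds, and the GRCh38 alignment supplies the separate measures of completeness and misassembly. A larger Bloom filter would gain almost nothing, whereas long reads spanning the repeats would lengthen the contigs substantially.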